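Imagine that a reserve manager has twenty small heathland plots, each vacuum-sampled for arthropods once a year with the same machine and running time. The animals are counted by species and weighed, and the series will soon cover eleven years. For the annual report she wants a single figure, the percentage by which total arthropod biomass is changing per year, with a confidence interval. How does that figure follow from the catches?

A catch's mass is the sum over species of the number caught times mean body mass. With constant effort and catchability, its expectation is proportional to the biomass in the plot, so E(B) = cM, where M is that biomass and c is the fraction collected.

If biomass changes by a steady proportion, M(t) = M(0)exp(bt). Taking logarithms gives log E(B) = log[cM(0)] + bt. The fraction collected enters only the intercept, and the slope b is the rate she wants.

A separate noise baseline becomes necessary when change is divided among lost, gained and persisting species, for then a species missed by chance is booked as a loss. This manager wants only the total. Chance misses add scatter to that total, which the regression's error term already accommodates, and nothing has to be subtracted.

She should therefore fit whole-sample biomass against year in a mixed model with a log link and random effects for plot and year. She can then report 100[exp(b) − 1] percent per year, converting the confidence limits of b in the same way.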